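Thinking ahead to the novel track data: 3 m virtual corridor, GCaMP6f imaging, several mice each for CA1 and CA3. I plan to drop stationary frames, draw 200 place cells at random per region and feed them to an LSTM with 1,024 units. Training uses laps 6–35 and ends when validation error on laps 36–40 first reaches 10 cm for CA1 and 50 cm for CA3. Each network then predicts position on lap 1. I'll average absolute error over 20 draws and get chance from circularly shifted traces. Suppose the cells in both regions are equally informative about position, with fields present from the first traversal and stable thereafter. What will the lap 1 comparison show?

If the cells are equally informative and their fields are stable from the first traversal, lap 1 is essentially another held-out lap. Each network should then do about as well on it as on laps 36–40, so the question becomes what sets that validation performance.

Your stopping rule sets it. The CA1 network keeps learning until its error reaches 10 cm, while the CA3 network is halted as soon as it reaches 50 cm, even though it could have done equally well. For scale, with roughly uniform occupancy on a 3 m track, always guessing the middle gives about 75 cm of error, and guessing random positions gives about 100 cm. You would be freezing the CA3 decoder when it has learned only a crude map. It could overshoot the threshold between validation checks, but it would have to jump from above 50 cm to near 10 cm in one interval to erase the gap, which is unlikely with frequent checks. Averaging 20 draws just repeats the bias, and the shifted traces only tell you whether each decoder beats chance.

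I also considered whether a 1,024-unit LSTM might overfit or happen to suit one region. With the same architecture, matched cell numbers and equally informative, stable fields, any such effect should be small beside an imposed 40 cm difference.

Expect lap 1 errors of roughly 10 cm for CA1 and roughly 50 cm, or somewhat less, for CA3, with both probably better than chance. It will look as though CA1 maps the new track immediately while CA3 lags, but the training rule will have created that result. Use one rule for both, such as stopping when validation error plateaus, with the same patience and tuning budget, and compare each region's lap 1 error with its error on later held-out laps. Under your assumptions, the regional difference should then disappear.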